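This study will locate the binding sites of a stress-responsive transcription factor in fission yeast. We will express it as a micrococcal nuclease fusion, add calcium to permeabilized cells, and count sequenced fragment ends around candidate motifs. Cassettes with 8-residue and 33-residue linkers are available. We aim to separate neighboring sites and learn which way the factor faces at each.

Choosing the shorter linker for resolution is customary reasoning, but with budding yeast general regulatory factors it leaves profiles essentially unaltered or sometimes prevents cleavage. Because our organism differs, we will check both linker and timing, starting with the 33-residue fusion and free nuclease in a calcium time course examined on agarose.

Our provisional sampling point is 30 seconds, subject to reproducible peaks with strong motifs. We will infer orientation only from one-sided cleavage. The primary analysis will use early, long-linker data and exclude late, weak-motif peaks until another assay supports them.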